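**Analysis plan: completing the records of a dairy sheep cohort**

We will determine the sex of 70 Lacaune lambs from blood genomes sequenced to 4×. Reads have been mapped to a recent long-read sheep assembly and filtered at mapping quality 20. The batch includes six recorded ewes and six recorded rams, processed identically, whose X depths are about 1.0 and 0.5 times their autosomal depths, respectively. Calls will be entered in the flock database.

Cutoffs need moving when relative X coverage falls well below theory, as on Oar_v4.0, where ewes near 0.74 miss the usual female threshold. Our recorded ewes and rams sit at the theoretical values, so the conventional cutoffs apply.

For each lamb, we will divide X reads per base by those of each autosome and take the mean, Rx, with SE = SD/√26. We will assign XX when Rx − 1.96 × SE > 0.80 and XY when Rx + 1.96 × SE < 0.60. Any remaining lambs will be entered as undetermined.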